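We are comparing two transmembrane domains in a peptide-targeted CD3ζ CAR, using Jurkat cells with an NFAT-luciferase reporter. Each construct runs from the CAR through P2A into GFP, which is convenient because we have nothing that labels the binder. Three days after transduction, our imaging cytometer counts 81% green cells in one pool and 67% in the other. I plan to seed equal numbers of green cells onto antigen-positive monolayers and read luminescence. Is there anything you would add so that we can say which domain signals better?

I would add an anti-CD3ζ western blot, and let it decide whether you seed the plate. GFP comes from the same transcript as the CAR, but the two proteins need not accumulate together. One pool could be bright green and nearly devoid of receptor, and its weak luminescence would look like a signaling property of the transmembrane domain. There is little evidence on how common this is with any marker, so examine your own pools.

At about day five, recount the green fraction. Wash and lyse around five million cells from each pool and from the parental reporter line. Add a CAR known to express, and GFP-free versions, if any are available.

Separate equal amounts of protein on a reducing gel. Probe for the intracellular portion of CD3ζ, trying 0.2 µg/mL first. A compact CAR can migrate close to GAPDH, so choose a GAPDH antibody from a different species and image it in its own channel.

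Jurkat cells have their own CD3ζ, giving a band near 16 kDa throughout. Your receptor should sit higher and be absent from the parental lane. Allow 0.11 kDa per residue, with extra for glycosylation. A band roughly 27 kDa above that may be an uncleaved GFP fusion.

Keeping the scan below saturation, divide each CAR signal by GAPDH and then by the green fraction. Treat this as approximate, since no cutoff has been validated. It also includes receptor inside the cell, so equal values do not prove equal surface display.

With similar values, match the green fractions using parental cells and calculate seeding ratios from green counts. With substantially unequal values, describe the luciferase comparison as confounded. If one receptor is barely detectable while GFP and native CD3ζ look healthy, it has failed to express, and heavier seeding is no remedy. Sequence its plasmid and try it without P2A-GFP. If protein and signaling come back, compare both receptors that way, or put both in another shared format and repeat the blot.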